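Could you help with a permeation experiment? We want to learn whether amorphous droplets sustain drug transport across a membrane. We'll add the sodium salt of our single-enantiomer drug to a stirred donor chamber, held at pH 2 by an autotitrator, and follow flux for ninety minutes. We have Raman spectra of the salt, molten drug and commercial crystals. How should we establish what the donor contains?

The usual fear is that dissolving salt will neutralize the acid and redissolve the droplets, but your titrator takes care of that. I am more concerned that you will be naming a newly formed material from a few known specimens. Unlike things can give the same reading, and then the expected one takes all the credit. Beer analysts face this with a marker of fungal infection that weighs exactly as much as coumaroylserotonin, but has an oxygen elsewhere in the molecule.

Your equivalent of that isomer is a polymorph missing from your references. Its marker band can sit exactly where the melt's does, and it can grow within a droplet without spoiling the sphere. How often this happens is unknown. If it happened here, you would overestimate the amorphous reservoir, and might conclude from falling flux that amorphous droplets sustain transport poorly.

Agreement with the melt at one band speaks only against the crystals in your library, so choose a direct test of order. Sample the bulk liquid and any membrane deposit separately, several times in the first twenty minutes and then through to ninety. Image them immediately, still wet, by second harmonic generation, to which single-enantiomer crystals respond. Rotate the polarization, confirm a narrow peak at half the excitation wavelength, and use a Raman overlay to exclude starting salt. Polarized microscopy will serve if you lack the equipment. Attribute flux to amorphous drug only while order is undetectable and the full spectrum, including the C–H region, follows the melt.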